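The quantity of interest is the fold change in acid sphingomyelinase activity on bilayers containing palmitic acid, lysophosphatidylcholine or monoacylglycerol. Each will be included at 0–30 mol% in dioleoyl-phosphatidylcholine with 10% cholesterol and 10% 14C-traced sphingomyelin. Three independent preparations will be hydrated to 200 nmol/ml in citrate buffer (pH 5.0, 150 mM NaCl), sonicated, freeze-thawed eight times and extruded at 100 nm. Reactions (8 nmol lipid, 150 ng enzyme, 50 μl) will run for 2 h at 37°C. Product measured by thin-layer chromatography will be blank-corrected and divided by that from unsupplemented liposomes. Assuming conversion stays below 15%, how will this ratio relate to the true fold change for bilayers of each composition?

The ratio will be read as a direct estimate of the fold change in activity for each bilayer composition. Enzyme, incubation time and sphingomyelin content are matched, and below 15% conversion, product is nearly proportional to rate, with substrate depletion only slightly compressing the largest stimulations.

That reading would fail if the single-chain lipids turned the substrate into micelles or greatly changed the accessible surface. Lysophosphatidylcholine is the strongest candidate. Total lipid in the reaction is 160 μM, so it reaches 48 μM at most, but the usual long-chain species partition mainly into the membrane, leaving roughly a few micromolar or less free. Dissolving a phosphatidylcholine bilayer generally takes around 50 mol%, and cholesterol further stabilises it by offsetting the lysolipid's shape. Palmitic acid is largely protonated in membranes at pH 5.0, and neither it nor monoacylglycerol is an effective detergent at these proportions. All additives are present before freeze-thawing and extrusion through the same 100 nm pores, so the vesicles should be similar in size and mostly unilamellar. Modest differences in diameter would move the outer leaflet's share of substrate by only a few percent.

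The straightforward reading therefore holds. The ratio should approximate the true fold change across 0–30 mol%, with values above one indicating stimulation, values below one indicating inhibition, and the three preparations providing the uncertainty.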